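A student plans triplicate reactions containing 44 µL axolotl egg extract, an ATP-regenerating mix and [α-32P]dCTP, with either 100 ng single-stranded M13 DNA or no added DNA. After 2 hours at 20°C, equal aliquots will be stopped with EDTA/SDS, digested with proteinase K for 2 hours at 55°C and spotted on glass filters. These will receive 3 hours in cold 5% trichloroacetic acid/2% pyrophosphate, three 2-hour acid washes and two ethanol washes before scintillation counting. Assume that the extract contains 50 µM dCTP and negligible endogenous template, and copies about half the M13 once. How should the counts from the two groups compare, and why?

Copying half of 100 ng of M13 makes about 50 ng of DNA, or roughly 150 pmol of nucleotides, of which about 35 to 40 pmol is dCMP. The extract supplies about 2,200 pmol of dCTP, so roughly 1.7% of the label should become acid-insoluble.

Trapped nucleotide or labelled extract material would obscure this if retention approached 1% of the input. Proteinase digestion, pyrophosphate competition and hours of acid washing should leave much less, roughly 0.1% or below.

Subtraction could still mislead if M13 itself increased retention, for example by acting as a carrier. However, 100 ng is tiny beside the RNA and other precipitable material from the extract. Both groups otherwise share the same nucleotide pool, handling and counting conditions, so their backgrounds should cancel.

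The M13 reactions should therefore count clearly higher, plausibly by tenfold or more, while the no-DNA reactions stay near background because they lack template. The excess, roughly 1,700 cpm per 100,000 cpm spotted, represents complementary-strand DNA synthesis on M13.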